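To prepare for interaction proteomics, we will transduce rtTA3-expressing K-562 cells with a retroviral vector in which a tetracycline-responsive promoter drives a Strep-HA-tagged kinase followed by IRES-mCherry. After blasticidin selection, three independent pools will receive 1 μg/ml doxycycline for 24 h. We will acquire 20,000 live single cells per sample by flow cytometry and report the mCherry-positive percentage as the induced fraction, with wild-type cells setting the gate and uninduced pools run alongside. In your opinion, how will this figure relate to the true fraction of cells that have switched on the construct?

The first consideration is that mCherry is translated separately from the kinase, so the two proteins need not accumulate in proportion. Both nevertheless come from one transcript, and the quantity sought is whether that transcript has been switched on. IRES-driven translation is often roughly 10–50% as efficient as cap-dependent translation. If an induced promoter supports around a million upstream translation events in a day, that gives on the order of 100,000 mCherry molecules, against a rough detection threshold of several thousand to ten thousand with 561 nm excitation. Output would have to fall about tenfold before typical induced cells slipped below the gate, so only weakly expressing integrants should be missed. Differences in protein stability could make brightness a poor measure of kinase abundance without changing the positive count.

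Timing could also cause an undercount. However, doxycycline at 1 μg/ml is about 2 μM, ample for rtTA3 even if half decayed during the incubation. Transcription begins within an hour or two and mCherry matures in roughly an hour, both short compared with 24 h. K-562 cells divide about once a day, too slowly to dilute away the accumulating signal.

In the other direction, promoter leak could put cells above the wild-type gate without induction. This would matter if leaky cells made up a substantial share of the positives, but a few percent is more likely, and the uninduced pools measure it directly.

The mCherry-positive percentage should therefore closely match the true fraction of live cells that have switched on the construct, perhaps falling a few points short because of the dimmest expressers. Counting error at 20,000 cells is at most about 0.35 percentage points. A figure below 100% after blasticidin selection will mostly reflect real non-responders, such as cells with silenced promoters or too little rtTA3, and can be reported as planned.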